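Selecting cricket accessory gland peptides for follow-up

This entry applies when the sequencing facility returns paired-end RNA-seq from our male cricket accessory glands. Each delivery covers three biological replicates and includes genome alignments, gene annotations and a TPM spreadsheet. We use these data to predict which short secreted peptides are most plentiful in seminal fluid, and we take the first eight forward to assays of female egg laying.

1. Set the spreadsheet ranking aside. Reads piled in a long 3′ untranslated region can give a scarce peptide a huge TPM.
2. Verify each coding region, then divide its aligned bases by its length. This depth excludes untranslated sequence.
3. Divide by the summed depths of all coding genes and multiply by a million, so that libraries are comparable. Rank the replicate means.
4. Inspect coverage for the top eight and any sharp movers, because reads must cover the mature peptide. If untranslated reads caused a move, keep the new rank.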